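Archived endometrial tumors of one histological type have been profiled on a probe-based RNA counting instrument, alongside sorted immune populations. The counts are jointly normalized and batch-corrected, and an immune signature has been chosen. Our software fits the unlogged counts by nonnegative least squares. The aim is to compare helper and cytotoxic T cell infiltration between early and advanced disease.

A first-pass fit could suggest that CD8 cells replace CD4 cells with advancing stage when only a few tumor transcripts have changed. Probe counts are vulnerable just as sequencing counts are: squaring gives huge residuals control over how two similar profiles divide their signal. Filtering high reference counts misses probes that are extreme only in tumors.

The analysis will therefore proceed in this order.

1. Before examining stage, we will calculate the Pearson correlation of CD4 and CD8 estimates across specimens.
2. At r ≤ -0.3, we will list the highest-count remaining signature gene in each specimen.
3. Every listed gene will be deleted from all specimens and the reference, and the model refitted.
4. We will repeat this until r exceeds -0.3, then compare each refitted subset between stages.

We will report the deletions and the starting and final correlations. Because the heuristic stopping rule selects the final value, accuracy will be checked by staining adjacent sections. Subsets will be merged only if the anticorrelation persists or the panel runs out of discriminating markers.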